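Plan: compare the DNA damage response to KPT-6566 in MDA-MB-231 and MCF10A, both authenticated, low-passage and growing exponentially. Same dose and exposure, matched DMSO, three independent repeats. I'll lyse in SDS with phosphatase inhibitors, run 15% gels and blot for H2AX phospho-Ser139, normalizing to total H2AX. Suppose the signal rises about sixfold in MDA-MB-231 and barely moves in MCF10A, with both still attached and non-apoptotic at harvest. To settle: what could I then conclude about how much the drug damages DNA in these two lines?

Phospho-Ser139 is the cell's response to damage, so a flat signal in MCF10A only means little damage if that line can make the mark. Is there reason to think it can't? It would need a broad signalling failure, because ATM, ATR and DNA-PK all phosphorylate this site and partly cover for one another. MCF10A has a functional damage response and readily forms γH2AX after irradiation or topoisomerase poisons. Its CDKN2A deletion doesn't disable those kinases. Authenticated, low-passage stocks should behave accordingly, so a silent pathway isn't a credible explanation.

Both lines are cycling, so both are exposed to replication-associated damage. Neither is apoptotic, so the sixfold rise isn't from DNA fragmentation in dying cells. Normalizing to total H2AX covers differences in histone abundance.

Conclusion: at this dose and exposure, KPT-6566 causes substantial DNA damage in MDA-MB-231 and little or none detectable in MCF10A, as judged by γH2AX. Report each line's fold change over its own DMSO control, with the spread across the three repeats.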